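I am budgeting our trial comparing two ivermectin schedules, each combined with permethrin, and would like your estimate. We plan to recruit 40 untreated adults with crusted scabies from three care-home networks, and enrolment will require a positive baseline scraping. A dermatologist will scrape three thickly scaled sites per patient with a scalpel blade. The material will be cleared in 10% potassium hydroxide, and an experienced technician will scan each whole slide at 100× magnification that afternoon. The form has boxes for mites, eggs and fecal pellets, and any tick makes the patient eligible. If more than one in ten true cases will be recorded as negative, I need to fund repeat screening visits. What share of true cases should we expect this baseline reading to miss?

Scrapings have a reputation for missing scabies, but that comes from ordinary disease, where a patient may carry only ten to fifteen mites. Crusted scabies involves thousands to millions, concentrated in the thick scale you are sampling. The usual poor sensitivity should not be carried into your budget.

Could a heavily infested patient still give an empty slide? Recent treatment could deplete the mites, but your patients are untreated. A superficial or unlucky scrape could miss them, but a dermatologist taking three thickly scaled sites makes that unlikely. The three samples are not fully independent, since they share a patient and an operator, so I would not assume that they eliminate misses altogether.

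The preparation deserves a thought because potassium hydroxide can dissolve fecal pellets, leaving that box unreliable. This would matter if pellets were the only evidence available. Here mites and eggs should be plentiful, both remain recognizable over an afternoon, and either is enough for eligibility. Thick keratin can obscure them, but clearing addresses that, and they are readily visible at 100× to an experienced technician scanning the whole slide.

Could a tick be misleading in the other direction? Debris can resemble pellets, but mites and eggs are distinctive, and such an error would not increase missed cases. Some residents with suspicious crusting will also scrape negative because they have psoriasis or eczema. They may raise the number you need to screen, but they are not missed scabies.

I would expect the baseline reading to miss about 2% of true cases, with a plausible range from almost none to 5%, or roughly one patient in a trial of your size. That is a judgment from the mite burden and your method rather than a measured rate, but I am quite confident that the share is below one in ten. Keep the procedure as planned, and do not budget for routine repeat screening visits.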